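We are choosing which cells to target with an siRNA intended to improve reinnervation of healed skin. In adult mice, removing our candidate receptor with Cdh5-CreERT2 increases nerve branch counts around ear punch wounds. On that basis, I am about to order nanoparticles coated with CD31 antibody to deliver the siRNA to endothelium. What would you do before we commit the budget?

Establish the responsible cell first, because your particles could miss it. Skin perineurium, the CD31-negative nerve sheath, expresses VE-cadherin and recombines with your driver, and receptor loss there can change branching. Your result therefore implicates only Cdh5-expressing cells. The evidence comes from juvenile back skin, so check reporter labeling in wounded adult ears. If sheaths are labeled and lose the receptor, repeat the deletion with Krt19-CreERT, confirming that it spares ear vessels, and score labeled nerves. Its sparse deletion makes negative results uninformative. Commit to endothelial delivery once a perineurium-sparing endothelial driver reproduces the benefit.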